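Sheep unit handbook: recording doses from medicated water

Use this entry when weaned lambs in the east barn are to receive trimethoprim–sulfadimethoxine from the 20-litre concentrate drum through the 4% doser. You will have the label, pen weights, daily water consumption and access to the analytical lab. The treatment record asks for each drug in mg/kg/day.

Inferring trimethoprim from sulfadimethoxine by the label can overstate it more than tenfold, since most can go missing while sulfadimethoxine arrives normally. Precipitation is suspected, but pipe or biofilm binding remains possible.

1. Sample several troughs before each refill and 1, 4, 8 and 12 hours afterwards, because delivery varies.
2. Assay both drugs against their targets, because neither vouches for the other.
3. Record measured concentration times daily litres drunk, divided by pen weight.
4. Ask the veterinarian about sulfadimethoxine alone through a 10% pump, because oral trimethoprim barely reaches these lambs' blood.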